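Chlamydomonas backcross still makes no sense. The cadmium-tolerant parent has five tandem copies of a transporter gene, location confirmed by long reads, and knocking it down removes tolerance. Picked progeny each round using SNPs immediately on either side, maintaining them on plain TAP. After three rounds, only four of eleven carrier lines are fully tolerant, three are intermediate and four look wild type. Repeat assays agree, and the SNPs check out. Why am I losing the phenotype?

My best bet is that the array is losing copies. Your SNPs track the surrounding chromosome, but recombination between repeats on the same or sister chromatids can delete copies without changing either marker. Plain TAP does nothing to select against those losses, and different copy numbers would explain the graded tolerance.

Measure copy number by ddPCR or genomic qPCR against a single-copy gene in all eleven lines and both parents. Alongside that, measure transporter RNA after a short, sublethal cadmium exposure. Together these separate the main possibilities, likeliest first:

1. If the array has contracted, tolerance will follow copy number, perhaps five in tolerant lines, two to four in intermediates and one in sensitive lines. Confirm one of each with long reads spanning the locus, then continue from a five-copy line.

2. If the array is silenced, all five copies will remain but RNA will be low. Chlamydomonas can silence repeated genes, and the state can persist through many divisions. Subclone and keep strong expressers. Recovery in some subclones without a copy number change supports this explanation.

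3. If backcrossing removed a modifier, the array will be intact and RNA may be normal or low. Your knockdown shows that the transporter is necessary, but it may not be sufficient. Cross a tolerant carrier to a sensitive one and dissect tetrads. Consistent 2:2 segregation independent of the array indicates one modifier, which you can map by sequencing pooled progeny.

Seven affected lines is a lot for independent deletions, so check whether they share a parent, and test any saved earlier generations. Test several single colonies of the original tolerant stock too, since it may already be mixed.

For future rounds, choose parents by copy number and tolerance as well as SNPs, and cryopreserve verified lines promptly. Score tolerance on replica plates, because maintaining stocks on cadmium can select new amplifications or unrelated resistance.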